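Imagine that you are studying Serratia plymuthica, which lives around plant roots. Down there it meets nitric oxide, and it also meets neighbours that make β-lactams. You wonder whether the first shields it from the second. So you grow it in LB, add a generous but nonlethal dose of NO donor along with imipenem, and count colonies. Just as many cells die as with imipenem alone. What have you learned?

You have learned what happens in LB. Think of the membrane as a battery that must stay charged for the drug to kill. NO disconnects the main charger, aerobic respiration, but rich broth seems to offer backups, such as fermentation. On a leaner diet, the very same dose may save most of the population.

So leave the dose alone and change the food. Run exponential cultures side by side in LB and minimal glucose, each with nothing, donor, drug or both. Check that the drug kills well in each, then ask how many times higher survival is when NO is present.

Next, substitute a nonlethal amount of the uncoupler CCCP for NO. It drains the battery directly, giving you a positive control.

Finally, measure the charge with DiSC3(5), which brightens as cells depolarize. A bigger shift and better rescue in glucose point to tolerance that depends on the medium.

The evidence is slim and comes from E. coli and Salmonella, so Serratia needs its own test. Track growth too, since stalled cells also survive β-lactams.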